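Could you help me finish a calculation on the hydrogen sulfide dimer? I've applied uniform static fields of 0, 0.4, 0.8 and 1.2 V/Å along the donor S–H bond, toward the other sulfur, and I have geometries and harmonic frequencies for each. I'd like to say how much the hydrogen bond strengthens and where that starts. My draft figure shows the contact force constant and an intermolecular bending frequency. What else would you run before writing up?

Build the figure around binding energy, with the monomers computed in the same field as the dimer. Your force constant reports how stiff the well is, which need not follow how deep it is. Bends are ambiguous too, as strengthening can shift them red in this dimer and blue in water.

1. Confirm that you followed a single conformer with automatic reorientation disabled. CCSD/aug-cc-pVTZ is suitable for the geometries and frequencies.

2. Optimize an isolated, dipole-aligned hydrogen sulfide molecule at each field, and get its frequencies. This is the most important addition, because a field-free reference would make the molecules' individual stabilization look like attraction between them.

3. Obtain CCSD(T) energies at the basis set limit. With triple- and quadruple-zeta sets, the extrapolated correlation part is (64E₄ − 27E₃)/37.

4. Report D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F) as the strength. A rise means tighter binding. Tell readers that it includes the price of distorting and turning the monomers.

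5. Find the donor S–H stretch by viewing the mode displacements. Show Δν = ν(F) − ν(0) next to D, with the monomer shift as a control. Look for a deepening red shift and a lengthening donor bond.

6. Graph Δν against D, and go with the energy where they part. Agreement is generally qualitative above about 0.5 V/Å, but your 0.4 point lies where a red shift can accompany flat or slightly weaker binding. Few dimers underpin that threshold, so sample more finely before naming an onset.

To explain the trend, use symmetry-adapted perturbation theory with the field applied. Validate its total against the coupled-cluster interaction energy for monomers held in their dimer geometries and orientations, which differs from D. Expect electrostatics to provide about half or more of the attraction, with induction gaining share and dispersion losing it.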